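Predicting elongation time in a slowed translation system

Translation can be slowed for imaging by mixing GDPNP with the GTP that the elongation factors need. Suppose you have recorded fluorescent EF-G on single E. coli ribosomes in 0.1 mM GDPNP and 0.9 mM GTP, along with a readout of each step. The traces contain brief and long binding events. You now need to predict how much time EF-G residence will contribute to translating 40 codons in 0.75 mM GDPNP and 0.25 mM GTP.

The expected contribution is 40[fτslow + (1 − f)τfast], where f is the slow fraction of productive events. Raising f while keeping the measured τslow could underestimate this severalfold. Bound EF-G appears to escape a stall by exchanging GDPNP for GTP, so each recapture of analog extends its stay. This exchange is inferred from kinetics and has not been observed directly.

Measure at least three analog:GTP ratios, including the target, at 1 mM total nucleotide, and add a GTP-only control. Time productive events from step to departure. Fit each condition to two exponentials by maximum likelihood, giving each its own f and τslow. Do not substitute the analog fraction for f. Record for several minutes, censor truncated events, and correct for bleaching with 1/τ = 1/τobserved − 1/τbleach.

To plan the movies, use the unvalidated guide τ ≈ τ0(1 + aR), where R is analog:GTP, 1/τ0 is the analog's dissociation rate, and a is its relative capture efficiency. Taking a = 1 predicts stalls three to four times longer, and you should allow a further twofold margin. Base the final prediction on the values fitted at the target ratio.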